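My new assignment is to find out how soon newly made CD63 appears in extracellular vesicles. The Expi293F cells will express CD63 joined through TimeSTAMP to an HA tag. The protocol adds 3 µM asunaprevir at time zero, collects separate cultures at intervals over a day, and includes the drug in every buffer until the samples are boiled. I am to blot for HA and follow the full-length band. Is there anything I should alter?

Seeing asunaprevir in a vesicle protocol reminds me of CD63-TimeSTAMP-Cre. When Expi293F cells make those vesicles in the drug, the Cre stays tethered despite washing and days of warmth. That defeats any plan that depends on releasing cargo after purification.

Nothing in my experiment depends on release. The drug goes in at time zero and stays until the protein is denatured, and the band I am measuring is the intact fusion. Before addition, the linker removes the tag from CD63. After addition, newly made CD63 keeps it. This is the ordinary use of TimeSTAMP, and a linker that stays uncut in isolated vesicles preserves my signal. Leaving the drug out would take away the start of my clock.

I will include a time-zero sample and untreated cultures to measure the background of uncut fusion, and load equal particle numbers. Then I will run the protocol as written, with 3 µM asunaprevir throughout, and plot the full-length HA signal above background against collection time.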